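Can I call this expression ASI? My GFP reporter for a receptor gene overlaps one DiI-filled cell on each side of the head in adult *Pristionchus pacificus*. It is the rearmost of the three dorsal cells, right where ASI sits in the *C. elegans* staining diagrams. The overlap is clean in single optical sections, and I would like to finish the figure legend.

It is probably ADL. Homologous neurons can gain or lose dye uptake while the overall pattern stays familiar. In *P. pacificus*, ASI does not fill, and the trio most likely runs ADF, ASK, ADL instead of ASK, ADL, ASI.

Trace your GFP axon before naming it. ADL's bypasses the amphid commissure, enters the nerve ring laterally and branches dorsally and ventrally. Your cell should also take up DiO. Expect just one cilium on it. The two cilia on a bulbous base belong to the front cell, provisionally called ADF.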